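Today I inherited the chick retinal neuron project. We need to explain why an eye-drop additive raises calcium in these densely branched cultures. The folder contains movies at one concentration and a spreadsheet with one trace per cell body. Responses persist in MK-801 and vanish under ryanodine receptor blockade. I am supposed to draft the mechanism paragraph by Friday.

What can I actually claim? The somatic rise depends on stores. My two inhibitors seem to corroborate each other, but both were read in the store-rich cell body, and NMDA receptors sit mostly on dendrites. I could be overlooking plenty of influx.

I'll reopen the movies and use baseline frames to outline somata, neurites, and everything cellular. For each, I'll subtract background and divide the change by baseline, looking at about one and five minutes. I also need an NMDA application to show that each outline can detect a response.

One concentration won't do, since MK-801 sensitivity might reach the soma only at higher doses. I'll repeat across a range, using each blockade alone and together.

The dendritic explanation rests on thin evidence and may not hold in retina, so quiet neurites wouldn't settle things. I'll measure ten-minute ⁴⁵Ca uptake in sister wells, subtracting blocker-only values because the blockers shift resting uptake. If MK-801 removes the evoked portion, NMDA receptors participate, perhaps indirectly. Friday's draft will call their involvement unresolved.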